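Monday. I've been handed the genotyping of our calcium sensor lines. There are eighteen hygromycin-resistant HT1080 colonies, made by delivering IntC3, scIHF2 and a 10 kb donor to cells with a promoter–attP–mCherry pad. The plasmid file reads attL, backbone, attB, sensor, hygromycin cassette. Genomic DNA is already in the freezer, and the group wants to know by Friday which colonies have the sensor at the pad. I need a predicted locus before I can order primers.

Targeted colonies like these mostly arise when IntC3 joins attP to the donor's attL and takes in the whole plasmid. If I tested only the textbook attB junctions, I could discard every good colony. So I'll open my drawing at attL: promoter, attP, backbone, unused attB, sensor, marker, attL, mCherry. That calls for promoter-to-backbone and marker-to-mCherry PCRs. The preference has little testing behind it and my pad may differ, so I'll also draw and screen for attB entry and a backbone-free circle, then sequence whichever junctions amplify.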